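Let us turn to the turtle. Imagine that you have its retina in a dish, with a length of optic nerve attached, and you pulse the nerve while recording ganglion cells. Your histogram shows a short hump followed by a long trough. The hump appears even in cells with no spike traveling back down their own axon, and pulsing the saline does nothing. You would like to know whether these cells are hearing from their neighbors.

Neither observation settles that, because nerve stimulation might make a cell itself more excitable. Treat the hump and trough as two questions. Block gap junctions with 100 µM meclofenamic acid and measure both again in the same cells. If the trough goes, your drug worked, and the trough is your better evidence of feedback. If the hump stays, do not credit it to coupling. Altered intrinsic excitability becomes plausible, though unproven. That pattern rests on limited salamander work, so you must check it in turtle.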